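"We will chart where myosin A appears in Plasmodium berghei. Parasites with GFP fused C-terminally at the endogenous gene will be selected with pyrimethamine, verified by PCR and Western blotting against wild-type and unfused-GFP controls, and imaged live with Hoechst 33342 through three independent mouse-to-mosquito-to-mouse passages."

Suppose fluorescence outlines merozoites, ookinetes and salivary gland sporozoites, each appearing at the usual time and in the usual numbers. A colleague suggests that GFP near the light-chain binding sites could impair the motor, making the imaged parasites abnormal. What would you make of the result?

The suggestion has a reasonable structural basis. Myosin A has essentially no tail, and its C-terminal neck binds the essential light chain and MTIP, which support the lever arm and anchor the motor. GFP adds about 27 kDa to a heavy chain of roughly 90 kDa, and its length of about 4 nm is comparable to the power stroke. Because the endogenous gene is tagged and the blood stages are haploid, a pure line has no untagged copy to compensate.

That also makes the life cycle a demanding test of function. Merozoites must invade within minutes of release, about once every 24 hours. Halving their success would leave roughly thirtyfold fewer parasites after five cycles. Ookinetes must escape the blood meal within about a day, and sporozoites must enter the salivary glands and later glide at roughly 1 to 2 µm per second to reach the circulation. A seriously impaired motor would delay parasitaemia and reduce the numbers reaching the glands. Neither occurred in three passages. Spare capacity could conceal a modest loss of speed, but so small a defect is unlikely to relocate the protein.

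Residual wild-type parasites could in principle supply the normal counts, but they would have to make up much of the population. PCR for the unmodified locus would reveal them, and they could not explain fluorescent parasites reaching the glands and persisting through transmission. The peripheral signal also fits anchoring at the pellicle, whereas free GFP or an unanchored motor would be expected to fill the cytoplasm.

The result therefore supports myosin A lying at the periphery of all three invasive stages, with the fusion functional enough for normal development and transmission. A comparison of gliding speeds would be needed only to claim unchanged motor kinetics. The localisation stands as observed.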